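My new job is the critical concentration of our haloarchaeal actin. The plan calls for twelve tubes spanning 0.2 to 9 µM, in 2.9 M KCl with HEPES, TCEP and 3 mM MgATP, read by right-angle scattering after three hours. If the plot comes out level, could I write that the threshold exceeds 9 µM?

I'd be inferring no product from no downstream effect. That undercounts whenever the product can exist without the effect. Mutant yeast can carry a correctly repaired nutritional gene and still not grow on the plates that score repair, and nobody knows why.

Polymer is my repaired gene and scattered light my growth, so I could put the threshold far too high. An actin of this kind can pellet above roughly 1 µM while showing no polymer signal in this buffer.

So I couldn't write that. I'll pellet without additives, then pilot scattering with 17.6% PEG 8000, which probably bundles the filaments. If ADP and protein-free controls stay quiet, I'll read the series after three hours at 37 °C, expecting a breakpoint near the pelleting value, and report both as apparent.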